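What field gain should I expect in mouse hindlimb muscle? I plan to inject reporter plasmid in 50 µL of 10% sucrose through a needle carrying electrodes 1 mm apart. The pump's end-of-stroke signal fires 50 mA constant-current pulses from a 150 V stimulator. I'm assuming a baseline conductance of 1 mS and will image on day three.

Running out of voltage is the usual concern with sucrose, but you need about 90 V and have 150.

You are also relying on a temporary change, and those shrink whenever the surroundings get time to restore things. In muscle, sucrose's conductance drop is about 40% gone after a minute and over by five, probably from ion influx and dispersal, so late pulses lose the gain.

That loss requires a wait. Your electrodes are already in the bolus, and the pump fires them as injection finishes, when conductance should be near 0.55 mS. Dividing baseline by that value predicts a field roughly 1.8 times that in uninjected muscle. Use the ordinary estimate and go ahead.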